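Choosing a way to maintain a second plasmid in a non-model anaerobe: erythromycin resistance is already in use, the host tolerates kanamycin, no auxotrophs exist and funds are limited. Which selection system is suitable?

I would use catP with thiamphenicol. It is inexpensive, needs no auxotrophy and is routinely paired with erythromycin resistance in clostridia. Thiamphenicol is preferable to chloramphenicol because it lacks the nitro group that many anaerobes reduce, inactivating the drug.

Plate your erythromycin-resistant strain on prereduced agar containing 0, 2.5, 5, 10, 15 and 25 µg/ml, using as many cells as you would after transformation. Select at about twice the concentration that stops growth, often 10 to 15 µg/ml. The same marker works in E. coli with 25 µg/ml chloramphenicol.

If that fails, there are two good alternatives:

- Tetracycline suits a host that tolerates thiamphenicol. Try tetM at 5 to 10 µg/ml in Gram-positives (less in very sensitive hosts), or tetQ at 1 to 3 µg/ml in Bacteroides relatives, where it would be my first choice.
- Spectinomycin with aad9 is worth testing if both fail, since kanamycin tolerance does not rule it out, although you may need 250 to 750 µg/ml.

As a last option, ampR may work in a host sensitive to β-lactams. Titrate carbenicillin as well as ampicillin, on agar and in broth, since it can fail on ampicillin plates yet work on carbenicillin. Use small steps, as the usable range can be less than twofold.

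The second plasmid also needs a compatible replicon. For clostridia, the modular pMTL80000 vectors make origins easy to swap. Allow a few hours of recovery before selecting, maintain both drugs afterwards, and confirm both plasmids by PCR after restreaking.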